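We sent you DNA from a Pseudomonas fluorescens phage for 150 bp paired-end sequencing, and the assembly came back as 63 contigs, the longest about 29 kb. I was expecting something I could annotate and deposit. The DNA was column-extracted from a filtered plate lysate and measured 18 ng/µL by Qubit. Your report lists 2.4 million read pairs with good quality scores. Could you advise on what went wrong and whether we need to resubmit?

You probably don't need to resubmit. My best bet is too much coverage: 2.4 million pairs gives about 14,000-fold on a 50 kb phage, enough for recurring sequencing errors to fragment an assembly. Your DNA concentration was fine.

Plot contig depth against length, BLAST the larger contigs, and work through these possibilities:

1. If the phage contigs have enormous depth, trim adapters, randomly subsample to 50 to 100-fold (try 25,000 pairs with seqtk, using the same seed for both files), and reassemble with SPAdes. Try 100,000 pairs if coverage comes out low.
2. Shallow Pseudomonas contigs indicate host DNA, which passes through filters. Subsampling usually removes them, and the 29 kb contig could even be host. If host reads dominate, map them out first.
3. Two sets of phage contigs at different depths suggest a second phage or induced prophage, which is possible even after plaque purification. These can often be assembled separately.

Aim for one contig per phage, with even coverage. Map the full reads back and assemble any that don't map, since subsampling can hide a less abundant phage. Then check the ends with PhageTerm (unless the library was tagmented), remove any artificial end overlap, and annotate with Pharokka.

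Resubmit only if phage reads are scarce or the mixture won't resolve. In that case, plaque-purify three times and treat the lysate with DNase and RNase, inactivating the DNase before opening the capsids. If it was mixed, confirm the separation by PCR for each phage before sending it. If only repeats break the assembly, close the gaps by PCR and Sanger sequencing.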